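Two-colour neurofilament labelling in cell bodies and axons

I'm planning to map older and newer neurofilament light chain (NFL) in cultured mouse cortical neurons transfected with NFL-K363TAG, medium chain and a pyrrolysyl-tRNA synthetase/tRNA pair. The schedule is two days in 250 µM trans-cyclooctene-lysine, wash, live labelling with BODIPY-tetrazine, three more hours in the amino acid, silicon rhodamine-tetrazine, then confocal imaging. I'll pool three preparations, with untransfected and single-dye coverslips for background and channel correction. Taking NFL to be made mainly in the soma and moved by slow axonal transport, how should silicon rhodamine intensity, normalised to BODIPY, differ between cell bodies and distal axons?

BODIPY marks NFL accumulated over two days, while silicon rhodamine mainly marks the next three hours' synthesis. At roughly 0.2 to 2 mm per day, slow transport moves that new protein only about 25 to 250 µm, so little reaches distal axons.

Any old NFL missed by BODIPY could take up the second dye. However, tetrazine ligation is fast, and a similar leftover fraction in both compartments would add a common baseline to the ratio, reducing the fold difference without creating or reversing it.

The silicon rhodamine to BODIPY ratio should therefore be highest in cell bodies, decline along the proximal axon and be low in distal axons.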